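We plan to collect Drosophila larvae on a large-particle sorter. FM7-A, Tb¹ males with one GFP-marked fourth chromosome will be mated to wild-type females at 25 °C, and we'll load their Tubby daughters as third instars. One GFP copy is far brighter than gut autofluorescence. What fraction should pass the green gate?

Dim larvae would be the usual worry, but your marker is bright enough. I'm less comfortable with assuming that a stock chosen for one chromosome is normal for the rest. Old stocks can hide rearrangements: one wheat deletion line retains DNA it supposedly lost, possibly on another chromosome, and so misleads gene mappers.

Your fathers' unmarked fourth isn't normal. FM7-A is an X;4 translocation, and that fourth carries the X tip and rDNA these males need. Daughters receiving GFP normally miss it, leaving them with one X tip. Expect fewer than half to be green, which could look like a gating fault.

If they survive half as well and transmission is even, you would get a third, or 100 per 300 loaded. That is rough, especially for larvae, and uneven segregation could make them much rarer. Run a pilot cross, score the sexes separately, and book sorter time using the lower confidence limit of the green fraction.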